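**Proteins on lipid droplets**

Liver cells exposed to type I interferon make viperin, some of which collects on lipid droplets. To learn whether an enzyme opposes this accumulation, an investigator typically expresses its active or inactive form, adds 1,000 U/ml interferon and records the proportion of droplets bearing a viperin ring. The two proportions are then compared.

Equal proportions leave the question open. Abundantly induced protein may exceed the enzyme's capacity, and even a badly depleted ring remains countable. Before accepting a negative, dilute the interferon serially until control droplets carry just enough viperin to measure reliably. Repeat the comparison there and at other doses below the plateau. Locate droplets with a lipid dye, quantify background-corrected viperin fluorescence around each, and express the loss as 1 − (active mean / control mean). Evidence for masking comes from a different system, so the useful doses must be determined locally.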